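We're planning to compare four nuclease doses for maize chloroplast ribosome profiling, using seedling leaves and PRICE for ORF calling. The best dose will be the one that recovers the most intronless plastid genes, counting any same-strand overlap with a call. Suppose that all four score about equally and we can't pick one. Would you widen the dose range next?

Your score stops improving as soon as a gene is touched. A measure that is satisfied so easily can't separate slivers from complete results, and so can hide real differences.

PRICE and especially Ribo-TISH often call short fragments within bacterial genes. Chloroplast translation is bacteria-like, which makes me suspect the same here, though I can't promise it. All four scores could be inflated, and you might wrongly decide that dose is irrelevant.

Before making more libraries, require each gene and a single same-strand call to cover at least 70% of one another. Matching stops is no substitute, because in-frame fragments share them too. Score every dose at 1%, 70% and 90% reciprocal overlap. Truncation should appear as a steep decline, with short nested calls visible in a browser. Compare doses at 70%, and if all give mostly fragments, try a bacterial caller before changing the digestion.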